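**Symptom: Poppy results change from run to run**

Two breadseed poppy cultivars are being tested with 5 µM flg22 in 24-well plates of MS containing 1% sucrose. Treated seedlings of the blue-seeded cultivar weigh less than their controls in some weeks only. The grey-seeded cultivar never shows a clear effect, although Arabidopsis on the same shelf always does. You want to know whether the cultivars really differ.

The usual reaction is to trust the Arabidopsis control and add more poppy replicates, but this leaves the likely fault in every well. Sucrose at 1% can obscure poppy's growth response while leaving that of Arabidopsis obvious.

**Remedy:** Omit sucrose from the treatment liquid. The germination agar can stay as it is. Use MS with vitamins at pH 5.7, and weigh eight or more seedlings per treatment after five to seven days.

**Confirmation:** Sugar's role is not firmly isolated, so run your old recipe alongside, giving both media mock and peptide wells, equal MS strength, and no medium changes. Work out 100 × (1 − treated mean / mock mean) separately for every cultivar, medium, and independent run. Look for healthy controls and a repeatable reduction of around one quarter without sugar. If the cultivars now behave alike, report their earlier difference as dependent on the medium.

**If the symptom persists:** Test roots for a reactive oxygen burst with Amplex Red before labelling either cultivar insensitive.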